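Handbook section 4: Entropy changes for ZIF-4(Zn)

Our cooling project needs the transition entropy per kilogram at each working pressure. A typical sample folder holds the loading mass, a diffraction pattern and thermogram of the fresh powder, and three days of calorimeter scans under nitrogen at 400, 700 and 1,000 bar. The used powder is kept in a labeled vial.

These data arise while nitrogen presses into the pores. Within hours, well below amorphization thresholds, this can lastingly shift the transition by tens of kelvin and inactivate much of the sample, partly as a dense polymorph.

1. Rescan the used powder widely at ambient pressure, because the fresh thermogram no longer represents it.
2. Quantify phases by diffraction above and below the transition, because weighing counts inactive crystals too.
3. Calculate f = 1 − w(dense) − w(untransformed), using fractions of total mass.
4. Report ΔS(total) and ΔS(total)/f, which describe the whole powder and its working part, respectively.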